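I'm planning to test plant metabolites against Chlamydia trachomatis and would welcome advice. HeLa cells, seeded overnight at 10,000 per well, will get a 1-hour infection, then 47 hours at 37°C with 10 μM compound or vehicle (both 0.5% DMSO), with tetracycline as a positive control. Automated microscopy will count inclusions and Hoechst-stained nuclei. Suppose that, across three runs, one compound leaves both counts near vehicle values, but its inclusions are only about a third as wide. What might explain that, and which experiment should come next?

The bacteria enter before the compound arrives, so an unchanged inclusion count means that they survived and established inclusions. One third the width implies roughly one ninth the area and, for similar shapes, one twenty-seventh the volume.

Solvent stress cannot reasonably explain this, because HeLa cells generally tolerate 0.5% DMSO and the vehicle wells contain the same amount. Normal nuclear counts also argue against substantial compound toxicity, although subtler effects on host metabolism remain possible.

Inside each inclusion, bacteria must multiply as reticulate bodies and then convert into infectious elementary bodies. They could instead divide slowly, stall as enlarged persistent forms, or pack into a vacuole that fails to expand. Each outcome still counts as one inclusion, so the count leaves out both bacterial load and infectivity.

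The likeliest explanation is real inhibition of intracellular growth, through either a bacterial target or the host's nutrient or lipid supply. The next experiment should be an infectious progeny assay. Lyse treated and vehicle cultures at about 48 hours after washing off the compound, titrate on fresh untreated cells, and calculate inclusion-forming units per original inclusion. A large fall, roughly tenfold or more, is expected. Washout with later harvests would then distinguish reversible delay or persistence from lasting damage.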